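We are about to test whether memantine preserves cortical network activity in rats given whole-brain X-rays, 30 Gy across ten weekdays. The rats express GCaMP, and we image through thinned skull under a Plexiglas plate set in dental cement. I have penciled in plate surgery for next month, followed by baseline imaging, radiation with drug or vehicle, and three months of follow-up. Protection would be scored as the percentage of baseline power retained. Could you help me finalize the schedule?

The most important change is to postpone surgery until radiation is over. This much radiation can degrade the optics of an implanted Plexiglas and cement window. Your percentage would then mix brain changes with window changes, and a drug that protected neurons could appear to work poorly. Shams cannot correct for that, because their plates receive no dose.

1. Randomize age-matched rats to four groups: radiation or sham anesthesia, each with memantine or vehicle. Drop the baseline session and use the unirradiated groups as your reference.
2. Give the ten 3 Gy fractions with nothing implanted. Count the last as day 0.
3. Fit plates in all groups around days 7–14, provided scalps and weights are satisfactory. This timing is a suggestion that has not been validated.
4. Allow recovery, then spend at least a week on head-fixation training.
5. Record every group near days 28, 56, and 84. Imaging controls only once would confuse treatment with the aging of rats and plates.
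6. At each visit, document raw fluorescence, reflectance, and vessel sharpness at fixed settings. Measured ΔF/F is aΔF/(aF₀ + B), where a is transmission and B is background, so normalization does not remove dimming when background is present.
7. Correct for hemoglobin absorption, then compute spectra and network correlations. An even loss across frequencies points toward optics, whereas loss in particular bands above the noise floor favors biology.
8. Assess protection by testing whether the gap between irradiated and sham rats is smaller with memantine than with vehicle.

The evidence behind this precaution is slight and comes from mice. The damage's size, mechanism, and dose threshold are unknown. If you cannot do without individual baselines, first demonstrate in living rats that irradiated and sham plates remain optically equivalent for the full three months.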